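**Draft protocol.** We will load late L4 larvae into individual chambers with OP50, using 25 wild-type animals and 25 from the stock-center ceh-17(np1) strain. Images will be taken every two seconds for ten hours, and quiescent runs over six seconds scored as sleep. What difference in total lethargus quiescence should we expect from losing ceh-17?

**Comments.** The gene is being tested in just one inherited background, and other changes there can alter its apparent importance. In Vibrio bacteria, a deletion made to prevent clumping can make a minor regulator look influential, possibly through feedback.

Your stock is known to err the other way. Expect roughly normal totals, wrongly suggesting that ceh-17 is unnecessary. It carries fln-2(ot611), and this or another variant covers a deficit seen after outcrossing.

1. Genotype fln-2 in every strain, including crossing males.
2. Backcross to verified wild type, keeping np1 and removing ot611.
3. Record wild type, stock and outcrossed worms together, expecting less quiescence in the last.
4. Test whether sleep bouts lengthen after longer motion bouts, expecting impairment in both mutant lines.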